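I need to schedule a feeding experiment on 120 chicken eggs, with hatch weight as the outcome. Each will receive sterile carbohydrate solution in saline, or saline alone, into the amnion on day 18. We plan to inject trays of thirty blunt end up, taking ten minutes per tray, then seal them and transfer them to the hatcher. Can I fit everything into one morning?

Chilling is the obvious concern, but ten minutes out of the incubator is ordinary handling at this age.

Dosed eggs will stand waiting for their neighbours, which matters when a harsh liquid lingers against vulnerable tissue. Early embryos given DMSO through the air sac reportedly die more often if left upright, probably because they float just under the solvent. Those eggs need sealing and laying down immediately.

Mine, however, are at day 18 and receive an aqueous dose in the amnion. The embryo fills most of the egg, and hatcheries routinely inject whole upright trays at this stage.

I'll book ninety minutes for the four trays, with both treatments on each, and inject, seal and transfer a tray at a time.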